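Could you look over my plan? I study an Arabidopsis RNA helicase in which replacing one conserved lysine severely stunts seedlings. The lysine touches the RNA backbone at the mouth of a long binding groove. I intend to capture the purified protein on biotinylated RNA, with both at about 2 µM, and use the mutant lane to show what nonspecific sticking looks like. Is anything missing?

Letting such a mutant define background is common, but it can come down almost as well as wild type, however sick the plants are. Start by expecting a strong band. Labs get different results with this kind of substitution, so test both proteins together under your intended conditions, on beads with and without RNA, and divide each band by its input. Similar recovery above background means binding largely persists in that assay, while a claim about affinity requires a measured Kd. Let the RNA-free beads define background, and call the mutant non-binding only if it matches them.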